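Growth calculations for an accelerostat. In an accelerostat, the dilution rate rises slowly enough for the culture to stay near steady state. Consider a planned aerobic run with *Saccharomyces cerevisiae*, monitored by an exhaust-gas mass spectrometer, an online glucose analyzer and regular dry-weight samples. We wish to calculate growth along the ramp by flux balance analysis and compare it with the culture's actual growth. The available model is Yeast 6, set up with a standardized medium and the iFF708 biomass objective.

Accelerostat data come from balances over short stretches of the ramp. The sugar balance gives glucose consumption, the gas balance gives oxygen consumption, and dividing each by the biomass in the vessel gives specific uptake rates. As the yeast begins to ferment, glucose uptake climbs steeply while oxygen uptake does not, so the late samples have high glucose-to-oxygen ratios.

It would seem sufficient to give the model both rates. At those high ratios, however, Yeast 6 overpredicts growth even with accurate inputs, because the optimizer uses a high-flux loop through a mitochondrial aspartate transport reaction. Yeast 7 and iAZ900 do the same with this medium and objective. The calculation therefore needs one edit to the network.

1. Express both uptakes in mmol per gram dry weight per hour for each stretch.
2. Close the transport reaction. In COBRApy, write `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. This is the decisive step. Close only this reaction, so that the aspartate-glutamate exchanger remains available.
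3. Constrain glucose and oxygen uptake to the values for the first stretch. Oxygen is still needed, because a glucose constraint alone yields a straight-line relation between uptake and growth that cultures do not follow.
4. Maximize the iFF708 biomass objective, and repeat for each remaining stretch.
5. Plot the predictions against growth obtained from the biomass balance.

With the reaction closed and both uptakes constrained, Yeast 6 correlates well with measured growth, although individual rates need not match exactly.

Students who see excess growth often reach for the ATP maintenance requirement. Raising it charges the cell more energy but leaves the unrealistic route available to the optimizer. Hold maintenance at its existing value while you make the edit, and keep r_1117 closed from the bottom of the ramp to the top.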